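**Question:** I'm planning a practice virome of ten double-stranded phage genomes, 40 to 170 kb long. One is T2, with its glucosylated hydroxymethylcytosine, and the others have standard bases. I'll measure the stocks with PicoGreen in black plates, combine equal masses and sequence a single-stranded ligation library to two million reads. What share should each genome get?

**Best answer:** Your masses all come from one detector applied to chemically different things. When recognition depends on a local feature, a variant can be plentiful yet register weakly. Cell biologists meet this pattern with B-cell vesicles, which under one culture stimulus can be present while two standard markers go undetected, for unknown reasons.

Here the detector is the dye and the variant is T2. If it reads low, you'll add too much, then wrongly credit the library with favouring it.

Its relative T4 appears to read about threefold low by Qubit, probably because of its modified bases. Ligation recovers it fairly well, giving roughly two to three and a half times its nominal share. Severe loss comes with multiple displacement amplification.

With another phage and dye, this is only a suspicion. Measure RNA-free stocks by absorbance too, and divide T2's absorbance-to-dye ratio by the typical ratio of the others. If that gives three, expect about 25% T2 and 8% for each remaining genome. To get closer to equal shares, pool by absorbance.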